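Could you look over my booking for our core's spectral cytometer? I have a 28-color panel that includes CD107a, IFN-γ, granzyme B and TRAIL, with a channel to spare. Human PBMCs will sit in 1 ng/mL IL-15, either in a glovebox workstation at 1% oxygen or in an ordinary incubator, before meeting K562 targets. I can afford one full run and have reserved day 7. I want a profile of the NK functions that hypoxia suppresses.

Move the full run to day 3 and leave the PBMCs unfractionated. Extra colors cannot correct for a control that drifts. Over a week, your normoxic NK cells will divide and apparently lose cytokine output as they do, while the workstation cells mostly stay undivided. Your current booking would probably show similar CD107a and more IFN-γ in hypoxia, missing the earlier suppression of both.

Give the spare channel to a proliferation dye, loaded before plating. Keep the hypoxic samples inside the workstation throughout the five-hour stimulation. Subtract each arm's no-target percentage from its K562 percentage, then divide hypoxic by normoxic, donor by donor. Plot the two arms beside that quotient.

Beforehand, try both days in a few donors using a cheap, small panel. The evidence for this schedule is thin and involved pressurized chambers, which can boost degranulation. If IFN-γ reverses, see whether matching division counts narrows the gap.

Use leftover day 7 cells to measure target death. Expect a persisting defect, with lower granzyme B and TRAIL, even where CD107a looks normal.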